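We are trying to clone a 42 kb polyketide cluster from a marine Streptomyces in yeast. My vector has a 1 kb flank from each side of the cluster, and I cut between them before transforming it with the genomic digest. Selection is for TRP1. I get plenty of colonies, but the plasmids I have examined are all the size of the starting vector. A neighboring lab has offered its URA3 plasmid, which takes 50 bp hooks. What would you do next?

Keep your long arms, since short hooks may capture nothing, and borrow only the pADH1-URA3 cassette. Your vector is probably reclosing by end joining. Insert the complete cassette between the arms, with just a short linker containing a unique PmeI site separating promoter from gene. Cut with PmeI, transform, and plate without tryptophan on 1 mg/ml 5-FOA. Reclosed vector now kills its host, whereas the arms, although set back from the ends, still recombine and replace URA3 with your cluster. Success rates aren't established, so PCR-screen both boundaries and the center.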